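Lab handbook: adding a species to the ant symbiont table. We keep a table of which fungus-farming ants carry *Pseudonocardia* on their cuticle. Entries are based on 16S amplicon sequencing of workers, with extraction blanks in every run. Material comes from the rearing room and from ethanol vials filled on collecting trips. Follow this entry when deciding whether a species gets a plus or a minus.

1. Use callows and foragers preserved at collection from several nests. Loads vary with age, and reared ants can gain Actinobacteria, including *Pseudonocardia*, that wild conspecifics lack. Clean blanks cannot reveal this. *Acromyrmex* keeps its native strains for years, but other genera need not.
2. Dissect propleural plates and guts, and sequence them separately. Several lineages carry nearly identical *Pseudonocardia* in the gut instead, so even a wild ant misleads when extracted whole. Skip culturing, which magnifies rare strains.
3. Fill separate columns for cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria, because a white bloom identifies no genus.
4. Compare weak signals with blanks and a known wild carrier. Do not demand dominance, since Actinobacteria usually contribute under a quarter of field reads.
5. Enter a plus for consistently positive field cuticles and a minus for adequately sampled negative ones. Annotate conflicting rearing-room positives as probable laboratory acquisition. Enter "unknown" if you have only captive or whole-ant data.
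6. Record locality, body site and nest count, because a minus covers only what was sampled.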